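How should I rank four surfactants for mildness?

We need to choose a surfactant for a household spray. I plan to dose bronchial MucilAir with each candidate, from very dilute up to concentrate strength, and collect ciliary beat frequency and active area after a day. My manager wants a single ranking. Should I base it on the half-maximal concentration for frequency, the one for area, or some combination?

Best answer: Get a viability value for each filmed insert before you rank anything. At lethal surfactant doses, these cultures can still show a big active area or even a faster beat, so a harsh candidate could win on either curve.

Follow the imaging with resazurin, normalized to vehicle, and confirm damage by lactate dehydrogenase release or histology. Plot both ciliary measures against viability before fitting. Where dying tissue scores well, view the clip, discarding floating or drifting motion and labeling attached beating cilia as survivors. Then favor the candidate that preserves both viability and ciliary activity to the highest concentration.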